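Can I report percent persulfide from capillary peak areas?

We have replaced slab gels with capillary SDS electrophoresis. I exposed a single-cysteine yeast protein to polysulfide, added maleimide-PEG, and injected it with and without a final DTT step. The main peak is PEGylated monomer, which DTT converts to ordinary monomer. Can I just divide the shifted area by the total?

That ratio could be high with no free persulfide present beforehand. Labeling can split sulfur-bridged subunits, so a wholly covalent dimer may reach your detector as monomer carrying DTT-removable PEG. Your traces support added sulfur without establishing its original form.

Inject a polysulfide-treated aliquot that has received neither label nor reductant, and skip boiling. Divide its dimer area by the combined dimer and monomer areas, using migration-time-corrected values, to estimate crosslinking. Assign a persulfide or longer chain only to the extent that the protein was already monomeric in that injection.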